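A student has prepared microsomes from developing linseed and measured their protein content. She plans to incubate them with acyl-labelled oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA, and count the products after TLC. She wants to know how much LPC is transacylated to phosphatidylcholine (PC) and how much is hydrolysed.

**How much LPC should she add?**
She should measure endogenous LPC per tube, E, and add a matching amount, A. A large excess can favour free fatty acid over PC. Evidence for this is limited, so she should also test 0.5–5 times E.

**Which counts represent transacylation?**
She should sum PC and diacylglycerol counts as T, because labelled diacylglycerol probably derives from new PC.

**How much PC formed?**
Approximately T/(2S) nmol formed, where S is stock counts per nmol multiplied by A/(A + E). Ignoring dilution would halve her answer.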